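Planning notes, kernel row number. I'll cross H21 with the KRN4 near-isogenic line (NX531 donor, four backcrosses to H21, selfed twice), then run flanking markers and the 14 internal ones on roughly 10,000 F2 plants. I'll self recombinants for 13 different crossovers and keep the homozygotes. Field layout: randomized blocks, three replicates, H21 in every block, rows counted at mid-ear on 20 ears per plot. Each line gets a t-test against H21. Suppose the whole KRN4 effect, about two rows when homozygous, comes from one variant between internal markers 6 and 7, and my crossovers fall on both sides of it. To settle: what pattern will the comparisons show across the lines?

Each homozygous recombinant carries either the donor or the H21 allele at the causal variant. With one variant responsible, the length of the surrounding donor segment doesn't matter, so each line should get the whole effect or none of it.

Could donor DNA elsewhere blur that? Four backcrosses leave roughly 3% donor genome on average outside the selected region, and selfing doesn't change that average. Unlinked remnants will segregate in the F2 independently of the crossover position. To mislead me, one would have to carry a row-number effect approaching two rows and also happen to track a particular marker interval across independently derived lines. That is unlikely. A minor background locus might nudge one line, or even give it a significant t-test, but wouldn't reproduce the full step. Three plots of 20 ears should estimate line means well enough to tell those apart.

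The lines will therefore fall into two classes. Those with donor DNA spanning markers 6 and 7 will differ significantly from H21 by about two rows, matching the near-isogenic parent. Those with H21 DNA across that interval will resemble H21, however much donor sequence they carry on either side. Any line with a crossover between 6 and 7 will join one class or the other, according to which allele it inherited. The donor segment shared by all shifted lines, and absent from the rest, will contain the variant, bounded by the nearest crossover on each side.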